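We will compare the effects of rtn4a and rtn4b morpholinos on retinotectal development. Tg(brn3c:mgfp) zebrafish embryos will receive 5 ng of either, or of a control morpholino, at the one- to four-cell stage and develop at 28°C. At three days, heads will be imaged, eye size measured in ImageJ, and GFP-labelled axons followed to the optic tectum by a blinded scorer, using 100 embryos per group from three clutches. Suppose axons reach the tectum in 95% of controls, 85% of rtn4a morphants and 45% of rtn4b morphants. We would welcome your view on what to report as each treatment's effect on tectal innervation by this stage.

Your score depends on seeing GFP, so it is worth asking whether an axon could reach the tectum unseen. The brn3c reporter labels a subset of retinal ganglion cells, and knockdown could conceivably reduce its expression. However, your endpoint is whether any labelled axons arrive, and moderate dimming would leave a bundle visible. To explain the rtn4b result, the reporter would have to become practically undetectable in about half the embryos while their axons grew normally. Reticulons are membrane proteins with no evident role in controlling this promoter, so that is unlikely. Your images also provide a check, because green retinal cell bodies with short or stray axons would argue directly against silencing, and labelled hair cells would show that the transgene is active.

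A more plausible qualification is that morphants may develop slowly or have small eyes with fewer ganglion cells. Axons normally reach the tectum at around two days, so a simple delay would need to approach a day to leave it empty at three. Either effect could contribute, and your eye measurements will help you assess that. Both would still mean a real lack of innervation at this stage, although they would limit any claim about axon guidance or permanent failure.

I would report that the rtn4b morpholino markedly reduced the proportion of embryos with labelled axons reaching the tectum by three days, from 95% to 45%. That is a fall of 50 percentage points, with a rough 95% interval of 39–61 before allowing for clutch variation. The rtn4a morpholino gave a much smaller fall of 10 points, roughly 2–18, which deserves more cautious wording. Present eye size alongside these figures, and describe them as effects of the morpholinos until rescue or mutants establish gene specificity.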